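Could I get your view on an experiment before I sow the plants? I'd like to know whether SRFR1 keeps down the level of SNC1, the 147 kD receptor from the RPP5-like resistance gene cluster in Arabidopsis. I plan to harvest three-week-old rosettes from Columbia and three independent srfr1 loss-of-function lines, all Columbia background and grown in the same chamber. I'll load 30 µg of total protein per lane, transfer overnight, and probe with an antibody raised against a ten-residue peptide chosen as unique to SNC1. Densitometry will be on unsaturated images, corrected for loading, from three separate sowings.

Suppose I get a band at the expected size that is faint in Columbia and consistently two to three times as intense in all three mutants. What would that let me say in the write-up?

A quantitative western works best when the antibody sees one protein and the samples are otherwise alike. Arabidopsis rosettes strain both assumptions, because SNC1 has close relatives of similar size and Columbia srfr1 mutants are stunted plants with constitutively active defences.

The first question is whether the band could be a relative such as RPP4. Size would discriminate poorly, and three alleles would not help, since each could induce the same cross-reacting protein. However, the usual source of such cross-reaction is an antigen spanning conserved domains, which a unique peptide avoids. To create the whole result, another protein would have to bind the antibody despite lacking that sequence, migrate near 147 kD and rise in the mutants. That is possible, but less likely than a rise in SNC1 itself. A constant background band would only make the increase look smaller. An snc1 null lane, ideally alongside an srfr1 snc1 double mutant, would confirm the assignment.

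The second question is whether equal protein loads are comparable. Stressed leaves can contain less Rubisco, enriching everything else per microgram. If Rubisco is roughly 40% of the protein, losing half would raise other proteins by only about 25%, well short of two- to threefold. A whole-lane stain is nevertheless a safer reference than the Rubisco band.

Finally, active defence signalling can raise SNC1 transcription through salicylic acid feedback. This could contribute substantially, but it concerns how the level rises and leaves the increase itself intact.

The write-up could therefore say that SNC1, detected with a peptide antibody, accumulates to roughly two to three times the Columbia level in three independent srfr1 mutants, supporting SRFR1 as a negative regulator of its steady-state abundance. The ratio is approximate because the Columbia band is faint. Claims of direct action or altered protein turnover would need transcript and stability measurements.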